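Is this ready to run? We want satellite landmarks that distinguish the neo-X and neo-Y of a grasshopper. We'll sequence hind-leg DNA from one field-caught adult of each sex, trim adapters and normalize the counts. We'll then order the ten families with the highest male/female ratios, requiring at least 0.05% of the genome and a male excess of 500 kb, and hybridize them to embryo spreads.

Every one of your selection criteria measures how much an individual carries altogether. Filters built on the same total share its blind spots, so stacking them gives less protection than it seems to. None can tell where an excess lies, or detect a difference that leaves the total nearly unchanged.

A big autosomal array peculiar to your male would pass all three. A neo-Y block with many autosomal copies could fail, as would a family present equally on the two sex chromosomes at different sites. Your size cutoffs would also remove small families confined to the neo-Y. Only hybridization will show which of these your species has.

I'd change the selection before ordering. Assign at least five probes to tandem families on abundance alone, mixing the very top with some at 0.1–0.25%. For the others, accept ratios of at least 2 or below 0.75, starting with the most plentiful on each side. Remove both size cutoffs, so that rare families with strong male bias or no female reads can follow. Finally, compare the number and placement of sites in several embryos of each sex before calling anything a landmark.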